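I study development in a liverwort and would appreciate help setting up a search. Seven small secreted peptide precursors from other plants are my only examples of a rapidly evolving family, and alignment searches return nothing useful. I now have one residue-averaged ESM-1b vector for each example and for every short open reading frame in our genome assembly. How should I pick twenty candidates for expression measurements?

Your choice of distance matters most. For each example q, order the frames x by Euclidean distance, √Σ(qᵢ − xᵢ)², smallest first, and favor frames that lead several lists. Keep the vectors unscaled. Making them unit length gives exactly the cosine ordering, which can bury real relatives among a genome's unrelated frames however many examples you supply. This advice comes from limited bacterial work, with inconsistent findings elsewhere. Test it by hiding each example among all your frames, and use whichever metric best brings it into the other examples' top five.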